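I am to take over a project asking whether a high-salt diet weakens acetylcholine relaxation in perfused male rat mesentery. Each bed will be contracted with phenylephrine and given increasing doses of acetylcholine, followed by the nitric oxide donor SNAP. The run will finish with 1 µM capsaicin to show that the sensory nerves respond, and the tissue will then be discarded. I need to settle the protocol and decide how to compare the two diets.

Capsaicin and acetylcholine in one protocol make me stop for a moment. Pretreating this bed with capsaicin releases CGRP from sensory nerves and nearly abolishes acetylcholine-evoked nitric oxide within an hour. A prostanoid fills in, so total relaxation can look reassuring. That matters when someone tests a dilator afterward and blames the lost response on nerves.

Here, though, capsaicin comes last. Every acetylcholine and SNAP response will already be recorded before it reaches the tissue, and each bed is used once. It cannot alter those measurements, so the ordinary protocol will do.

First, I will cannulate the superior mesenteric artery and perfuse with warm, gassed physiological saline at the same constant flow for both diets. I will wait for a steady baseline and alternate the groups across working days.

Second, I will contract with phenylephrine, aiming for similar pressure rises in all beds, because starting tone affects the size of a relaxation.

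Third, I will give the acetylcholine doses in ascending order and record the pressure fall at each one.

Fourth, I will wash, restore the tone and give SNAP, which tells me how well the muscle responds to nitric oxide.

Fifth, with tone steady again, I will give capsaicin, record the dilation as evidence of responsive sensory nerves, and end the run.

For the analysis, relaxation is 100 times the pressure fall divided by the phenylephrine-induced rise. I will fit an acetylcholine curve for each rat and compare maximum relaxation and half-maximal dose between diets, counting each animal once. Weaker acetylcholine responses with unchanged SNAP responses would point to the endothelium, while a fall in both would bring the muscle into the explanation.

I will keep the planned order and book the rig.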